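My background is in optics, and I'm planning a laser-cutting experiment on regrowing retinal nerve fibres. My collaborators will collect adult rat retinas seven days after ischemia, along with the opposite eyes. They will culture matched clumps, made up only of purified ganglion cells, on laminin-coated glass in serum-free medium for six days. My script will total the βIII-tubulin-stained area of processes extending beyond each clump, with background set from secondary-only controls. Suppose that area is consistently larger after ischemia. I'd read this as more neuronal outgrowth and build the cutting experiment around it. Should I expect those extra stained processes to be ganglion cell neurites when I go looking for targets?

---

I need to work out what could end up on the glass and stain for βIII-tubulin. Ischemia activates retinal glia, and in a piece of whole retina I would worry about those cells migrating out and being mistaken for nerve fibres. Here, though, the clumps contain only purified ganglion cells. That removes the source of glial processes, and ganglion cells are not expected to become another cell type during six days in serum-free medium.

Could the stained material be old axons carried over from the eye? Purification shears off long processes, so fibres extending from a clump across laminin should have grown in culture. Dying cells could leave stained fragments, but these would look like scattered specks or beads and are unlikely to explain a consistent increase in extended processes. Secondary-only controls deal with nonspecific secondary binding and autofluorescence, and βIII-tubulin is a well-suited marker for these neurons.

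Ischemia and purification do select which cells reach the dish. The survivors may be hardier subtypes, or injury may have primed them to grow. That affects the explanation for the difference, but either way their processes are ganglion cell neurites. The script also combines length, width and branching into one number, and loosely spread fibres cover more area than bundled ones. Extra area therefore need not mean proportionally longer axons, although it still represents neuronal material that a laser can cut.

Yes, I would expect with good confidence that the extra processes are ganglion cell neurites, and I would go ahead with the cutting experiment as planned.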